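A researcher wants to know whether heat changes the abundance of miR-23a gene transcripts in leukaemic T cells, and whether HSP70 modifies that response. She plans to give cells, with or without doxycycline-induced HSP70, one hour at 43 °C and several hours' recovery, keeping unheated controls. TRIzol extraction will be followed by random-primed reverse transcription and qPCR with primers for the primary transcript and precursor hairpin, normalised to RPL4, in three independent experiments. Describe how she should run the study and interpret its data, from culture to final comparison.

The miR-23a gene is transcribed as a long primary RNA, from which Drosha cuts the precursor hairpin. Random priming copies both. Primers flanking the hairpin measure the primary transcript, whereas primers within it detect primary and precursor together. That overlap would matter for measuring processing, but her question concerns transcript abundance, so she need only label the second assay as the combined pool.

She should split one log-phase culture, induce half with doxycycline for about a day, and confirm HSP70 by immunoblot. Each half is then divided between one hour at 43 °C and continued culture at 37 °C, and all four groups are harvested after the same recovery. Cells lacking the transgene provide a doxycycline control.

After TRIzol extraction, she should treat the RNA with DNase, reverse-transcribe equal amounts, and run triplicate qPCR with no-template and no-reverse-transcriptase controls, since both primer pairs can amplify genomic DNA. She should confirm single products, comparable efficiencies and steady RPL4 values across groups.

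For each sample, ΔCt is target Ct minus RPL4 Ct. Heated minus unheated ΔCt gives ΔΔCt within each induction state, and the fold change is 2^(−ΔΔCt). Statistics belong on ΔCt values, with the three experiments as blocks.

A heat effect in uninduced cells shows that heat changes transcript abundance. The final comparison is the heat-by-induction interaction: a smaller response after induction means HSP70 dampens the change, and a larger one means it enhances it.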